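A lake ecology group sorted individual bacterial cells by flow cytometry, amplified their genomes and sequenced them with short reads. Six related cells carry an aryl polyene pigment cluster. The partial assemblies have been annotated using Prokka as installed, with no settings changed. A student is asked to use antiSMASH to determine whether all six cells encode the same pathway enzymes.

**1. What input gives a fair comparison, and why?**

Use each cell's plain contig FASTA and set `--genefinding-tool prodigal`. The ready-made annotations are risky because Prokka normally lets an RNA prediction override an overlapping protein gene, even when the RNA is an unconvincing tRNA facing the other way. antiSMASH does not search annotated records for additional genes, so a conserved enzyme could appear to vary between cells.

**2. Suppose Prokka shows just a tRNA where other cells have a reductase. How would you investigate?**

Query the contig with the reductase using tblastn, and repeat Prokka with `--cdsrnaolap` to permit overlaps. A complete reading frame between the usual neighbours supports scoring it as present with an annotation conflict. That does not demonstrate enzyme activity, and one example says little about how widespread the problem is.

**3. Does every gene still missing after fresh gene calling count as absent?**

No. Single-cell amplification leaves gaps. Record it as unresolved if the contig ends too early. Absence requires continuous sequence across the expected site and no convincing tblastn match.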